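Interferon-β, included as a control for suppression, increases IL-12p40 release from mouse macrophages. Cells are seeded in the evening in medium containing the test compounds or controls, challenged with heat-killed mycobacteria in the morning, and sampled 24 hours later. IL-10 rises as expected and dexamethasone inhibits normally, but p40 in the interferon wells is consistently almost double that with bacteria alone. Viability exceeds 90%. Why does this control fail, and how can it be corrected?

The likeliest cause is the overnight pretreatment. IFN-β added with mycobacteria suppresses p40, largely through IL-10, but a lead of 8 to 12 hours can raise it, possibly by priming the cells. IL-10 rises on either schedule, so its rise suggests the interferon is active without meaning that p40 should fall. Dexamethasone shows that the assay detects suppression.

Seed the control wells in plain medium and add IFN-β with the mycobacteria in the morning. Killed bacteria may behave differently from live ones, so confirm with one plate comparing addition overnight, at challenge and two hours afterwards, each at 10, 100 and 1,000 U/mL. Include bacteria alone and interferon alone, match volumes and medium changes throughout, and challenge and harvest all wells together. Enhancement overnight with suppression at challenge establishes timing as the cause.

Dose is the next possibility, since low concentrations of type I interferon can support IL-12 production while higher ones inhibit it. If the titration shows this, use the lowest dose giving reliable suppression. Less likely is endotoxin in the stock or carrier, suggested by p40 or TNF with interferon alone, in which case replace it.

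If no condition suppresses, use recombinant IL-10 at about 10 ng/mL at challenge, or rely on dexamethasone. IFN-β's effect depends on the stimulus and macrophage type, so it may be a poor control for this system.

The test compounds also receive overnight exposure, so retest any hits with addition at challenge, particularly those that might induce interferon.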